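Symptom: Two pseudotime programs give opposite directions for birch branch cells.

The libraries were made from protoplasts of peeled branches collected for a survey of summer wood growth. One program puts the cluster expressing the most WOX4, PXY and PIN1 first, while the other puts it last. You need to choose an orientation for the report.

Establish cell identity before choosing. These markers suggest cambium, but most initials come off with the bark, and ray parenchyma, an endpoint, can express all three. Probe signal beside the cambium can mislead because rays reach there too.

Sequence laser-captured rays, vessels and fibers. Match clusters by both whole-transcriptome correlation and shared upregulated genes, then direct development toward the matches. Leave arrows off ambiguous clusters. Not every lab finds this confusion, so check whether your birch cluster matches rays and expresses their photosynthesis genes.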